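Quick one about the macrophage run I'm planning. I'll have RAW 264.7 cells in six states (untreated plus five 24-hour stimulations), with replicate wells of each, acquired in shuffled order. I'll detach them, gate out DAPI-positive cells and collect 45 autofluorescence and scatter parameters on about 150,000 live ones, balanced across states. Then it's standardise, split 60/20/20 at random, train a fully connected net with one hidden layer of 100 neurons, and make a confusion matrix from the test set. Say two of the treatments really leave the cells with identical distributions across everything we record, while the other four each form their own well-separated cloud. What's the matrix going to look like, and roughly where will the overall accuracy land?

I'll start with the counts: the test set holds about 30,000 cells, or 5,000 per state. The four well-separated clouds should be easy for this network. For the identical pair, nothing recorded indicates which label is right, so any gain on one comes at the other's expense.

Could the network separate them anyway through well effects or instrument drift? A random cell split can reward such signatures, but replicate wells and shuffled acquisition work against that, and identical distributions across everything recorded leave no signature to exploit. Memorising training cells wouldn't help on the test set either.

I also wonder whether the pair must split evenly. It needn't, because the network will give each label a probability near one half, and a tiny bias can send most cells to one of them. That changes the look of the matrix without changing the total correct.

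So I expect four diagonal entries near 100%, plus a two-by-two block in which the identical treatments are confused with each other and almost never with anything else. The block may show about 50% in every entry, or be lopsided, but its two rows will look alike and its diagonal entries will average about 50%. Overall accuracy should land near (4 + 0.5 + 0.5)/6, or about 83%, which is roughly 25,000 correct cells, and slightly lower if the other clouds have overlapping tails.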